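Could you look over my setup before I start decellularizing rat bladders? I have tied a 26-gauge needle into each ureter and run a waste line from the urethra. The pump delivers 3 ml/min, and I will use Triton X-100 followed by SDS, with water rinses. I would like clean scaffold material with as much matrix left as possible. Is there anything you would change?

Change the exit. Snip off the bladder's apex so that detergent enters by the ureters, crosses the lumen and runs straight out, with nothing adding backpressure. Watch during the run, and unblock or extend the cut whenever the organ swells.

Your urethral line will let the bladder inflate. That sounds good for penetration, but expect at least twice the leftover DNA, a thinner wall, and heavy losses of collagen and glycosaminoglycans that open drainage largely avoids. The evidence is modest, so compare your first scaffolds with native bladder on those measures.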